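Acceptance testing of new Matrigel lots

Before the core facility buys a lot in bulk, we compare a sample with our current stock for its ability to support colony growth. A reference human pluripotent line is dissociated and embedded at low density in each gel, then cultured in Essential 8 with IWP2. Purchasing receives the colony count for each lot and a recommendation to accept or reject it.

1. Make one batch of seeding medium with 10 mg/mL serum albumin (1%), 10 µM Y-27632 and 2 µM IWP2. This step matters most. Essential 8 is albumin-free, and with Y-27632 as their sole protection, many solitary cells die even in good gel, leaving too few colonies to judge a lot. Albumin plus inhibitor performs roughly like 10% CloneR, which may replace them.
2. Validate the medium on current stock first, because the evidence is narrow and findings elsewhere are mixed. Seed three dishes apiece with albumin, Y-27632, both, or CloneR.
3. For each lot, blend 100 µL gel with 100 µL medium holding about 3,000 cells per 35 mm dish, so that colonies stay countable.
4. Incubate at 37°C for 30–60 minutes before adding 3 mL seeding medium, so that the gel does not disperse.
5. Omit albumin or CloneR after 24 hours, treating all lots alike to keep the comparison fair. Maintain Y-27632 where used, and IWP2 to restrain mesodermal differentiation.
6. Report day 5 colonies as a percentage of cells seeded, so that lots share one scale.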